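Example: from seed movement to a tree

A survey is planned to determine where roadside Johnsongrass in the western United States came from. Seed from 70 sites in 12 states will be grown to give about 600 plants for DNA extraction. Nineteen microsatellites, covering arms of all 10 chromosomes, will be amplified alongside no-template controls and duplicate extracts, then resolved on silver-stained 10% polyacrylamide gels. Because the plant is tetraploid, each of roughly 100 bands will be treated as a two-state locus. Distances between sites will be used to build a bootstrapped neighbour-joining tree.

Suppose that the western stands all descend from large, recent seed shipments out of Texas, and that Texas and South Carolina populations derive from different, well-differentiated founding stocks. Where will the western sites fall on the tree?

The signal begins as allele frequencies in Texas. Large shipments carry nearly all the common alleles west, leaving mainly rare ones behind, and recent arrival allows little time for drift or mutation. Alleles could still be lost when a roadside stand grows from a few rhizomes, or when collection and germination reduce it to eight or nine plants, some of them siblings. Such losses lengthen individual branches, but have no consistent direction towards South Carolina. Seed also carries paternal alleles, possibly from crop sorghum, although the ploidy difference limits such crosses and occasional hybrids would give only scattered outliers.

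Extraction retains all four chromosome copies. Amplification can then lose alleles with altered primer sites or add stutter products, and the gel can merge different alleles of similar length. These errors blur differences, but would have to recur across many of the 19 markers, in a regional pattern, to reassign the western sites. The blanks and duplicate extracts help expose contamination and unstable bands.

Scoring leaves dosage behind, because one copy and four copies both become a present band. Common alleles can thus appear nearly fixed, compressing distances. However, well-differentiated founding stocks should differ in which bands they carry and how often, and roughly 100 bands should preserve that contrast. Bands from one microsatellite are not independent, so resampling whole markers gives more realistic bootstrap support. Finally, neighbour-joining forces ancestry into branches, which would distort the position of mixed populations, but the western stands are assumed to have a single source.

The western sites should therefore cluster with Texas, beside or interspersed among the Texas sites, and apart from South Carolina. That main separation should be well supported, while the branching order within the Texas and western group will probably be too weak to trace individual shipments.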